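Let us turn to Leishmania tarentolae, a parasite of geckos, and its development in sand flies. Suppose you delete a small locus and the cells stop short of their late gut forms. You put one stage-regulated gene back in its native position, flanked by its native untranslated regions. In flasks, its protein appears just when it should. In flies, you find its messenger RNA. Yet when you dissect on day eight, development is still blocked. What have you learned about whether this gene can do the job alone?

You have learned only that this construct did not rescue. Leishmania controls expression mostly after transcription, and both your checks can pass while protein is undetectable in the fly. So stain parasites taken from the gut, beside a rescuing line carrying the intact locus, with gut-derived deletion cells as background. Compare like stages, judged by morphology. If protein level, timing and location match, you may say "insufficient." If the right stage lacks protein, suspect your construct. And if that stage never forms, you cannot tell whether missing protein caused the stall or resulted from it.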